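Does a challenge keep its force once it is familiar? People who repeat a laboratory social stress test weeks later still show a racing heart, yet may no longer brood afterwards, possibly because the novelty has gone. The second visit understates how readily they brood.

Young female flies kept in cold, short days largely stop carrying yolky eggs by three weeks. Later the yolk returns without any rewarming, probably because the arrest weakens. In both cases, a late measurement misses sensitivity that was there earlier.

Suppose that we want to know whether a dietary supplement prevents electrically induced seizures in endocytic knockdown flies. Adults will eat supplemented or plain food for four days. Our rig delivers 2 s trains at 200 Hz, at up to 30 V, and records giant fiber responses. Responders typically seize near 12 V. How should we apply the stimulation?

Raising the voltage stepwise would make each fly a returning volunteer, meeting the decisive challenge after several others. Weak trains can apparently suppress later seizures, even across five-minute rests and unequally between genotypes. If diet also alters this protection, which is only a suspicion, we could credit the supplement with raising a threshold that it leaves untouched.

A fly that never seizes therefore need not have a high threshold. Randomly divide each diet group, giving half 5 to 30 V in 5 V steps and half only 20, 25 and 30 V. Rest five minutes between trains and stop at the first seizure. Compare the fractions seizing within each schedule, and claim lower baseline susceptibility only if the supplement protects under both.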